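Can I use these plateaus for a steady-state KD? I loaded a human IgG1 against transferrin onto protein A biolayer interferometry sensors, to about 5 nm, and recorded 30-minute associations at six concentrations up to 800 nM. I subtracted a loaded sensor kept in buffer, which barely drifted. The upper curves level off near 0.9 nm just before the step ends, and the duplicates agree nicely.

Not yet. Some antibodies leave protein A faster once they bind antigen. Your reference never meets antigen, so it can stay steady while the sample sensors shed antibody. Binding offset by shedding looks flat, and neither subtracting the reference nor dividing by its remaining fraction fixes that. Losing a tenth of your load would cost about half your apparent response.

First, find out what happens after the plateau. Dip equally loaded sensors into 800 nM transferrin, an unrelated protein and buffer, and put an unrelated antibody into transferrin too. Record for up to two hours and inspect the raw traces. Falling faster than the buffer sensor, only for the matching pair, indicates induced release. Crossing below that sensor is strong evidence, but staying above it doesn't clear you.

If you see release, couple the antibody covalently to amine-reactive sensors and measure KD there. Otherwise, ordinary referencing is reasonable, though you should confirm that covalent coupling gives matching shapes and constants before trusting such long runs. Evidence on how common this is remains thin, so test each pair.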